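When several things add to a measurement and we name it after just one, we overestimate that one.

Consider peptides clumped together in excess metal salt. X-rays report the metal in the clumps, and calling all of it bound can give far too many ions per peptide, probably because salt collects there too.

Or consider magnetic nanoparticles treated with warm citric acid. The acid etches them, but an iron assay still counts what has dissolved, so you believe you have more particles than you do. Each total conceals a second pool.

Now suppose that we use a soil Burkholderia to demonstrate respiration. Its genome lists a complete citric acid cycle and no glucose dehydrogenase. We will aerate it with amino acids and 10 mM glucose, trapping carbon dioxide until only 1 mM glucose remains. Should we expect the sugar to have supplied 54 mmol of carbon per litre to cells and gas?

That figure gives all the lost glucose a single fate, and we too may have a second pool. Where those chemists have salt or dissolved iron, we may have extracellular gluconate. If it accumulates, expect a shortfall, possibly a large one, which you might wrongly blame on the trap.

Burkholderia needs no annotated glucose dehydrogenase to accumulate gluconate for later use. So assay both compounds at the start and throughout, add any 2-ketogluconate, and multiply the fall in the total by six. If 7 mM gluconate accompanies that last 1 mM of glucose, the carbon consumed is only 12 mmol per litre.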